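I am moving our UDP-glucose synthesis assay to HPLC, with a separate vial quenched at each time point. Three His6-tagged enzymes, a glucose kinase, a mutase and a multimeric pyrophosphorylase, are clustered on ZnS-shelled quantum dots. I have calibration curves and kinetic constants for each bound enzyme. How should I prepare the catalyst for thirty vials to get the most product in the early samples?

The usual preparation for so many vials is an enzyme master mix with dots added last, but that gives away flux. The tags attach quickly and hold tightly, so you probably lose the chance to place consecutive enzymes together.

Make one bulk batch by starting with dots in buffer and introducing kinase, mutase and pyrophosphorylase in that sequence, with gentle mixing and a 10-minute pause after each. Going from last enzyme to first tends to be worse even than the master mix.

Make a second batch by alternating a third of the dots with each successive enzyme, dots first, leaving 10 minutes between additions. This may well be your best catalyst, presumably because new surface captures more protein.

Give the batches the same final incubation, dispense them, and start with substrates and cofactors. Leave the vials still, since shaking reduces the benefit.

The advantage has not been consistent across laboratories. Before the full series, compare early peak areas in triplicate against master-mix and dot-free vials containing equal enzyme, and use the fastest preparation.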